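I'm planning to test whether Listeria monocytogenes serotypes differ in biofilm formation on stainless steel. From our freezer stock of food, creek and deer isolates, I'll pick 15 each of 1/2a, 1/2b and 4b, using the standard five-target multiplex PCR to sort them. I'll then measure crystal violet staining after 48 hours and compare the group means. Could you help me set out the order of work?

Put serotype confirmation ahead of the biofilm assays, because your 1/2b group could contain members of both other groups. Serotype 4b strains of sequence type (ST) 782 and some 1/2a strains carry marker genes that produce the 1/2b pattern, and they occur in water and wildlife. Including them could distort your comparison. How common they are among 1/2b profiles hasn't been established, and a second PCR would only reproduce the pattern.

1. Run the multiplex, keeping profile and serotype in separate columns.
2. Accept a 1/2b candidate if independent typing places it in an established 1/2b clone, such as ST5.
3. Sequence the other 1/2b candidates and cluster them with references of known serotype by core-genome multilocus sequence typing. Disregard the software's PCR-serogroup call, which shares the error. Serology also works, provided you use O antisera to exclude 4b and H antisera to exclude 1/2a.
4. Move misassigned isolates to their proper groups and confirm replacements.

Start the steel assays once all 15 of your 1/2b isolates are verified.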